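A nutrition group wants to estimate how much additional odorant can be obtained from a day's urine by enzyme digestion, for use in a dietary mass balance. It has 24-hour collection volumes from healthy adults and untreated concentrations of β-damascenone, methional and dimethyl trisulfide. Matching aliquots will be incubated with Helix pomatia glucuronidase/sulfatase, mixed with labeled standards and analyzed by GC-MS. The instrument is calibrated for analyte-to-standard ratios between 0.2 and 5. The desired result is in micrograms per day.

An aliquot of volume V at untreated concentration C contains CV of analyte. Treatment multiplies this by F. With a mass S of standard added afterward, the amount ratio is

R = FCV/S.

For daily urine volume U, the additional amount is

D = U(RS/V − C).

D is therefore trustworthy only when R lies on the calibrated curve. Setting R = 1 gives the required spike:

S = FCV.

Since these three molecules offer no obvious site for conjugation, one might assume F = 1 and choose S = CV. Then R equals the true F, and any rise beyond fivefold makes D an extrapolation. In practice, expect F near 10 for methional, 15 for dimethyl trisulfide and 30 for damascenone after 15 hours at pH 5 and 37 °C.

F must thus come from measurement. Support for these starting values is slim, so test several collections, replace S with RS, and rerun out-of-range aliquots. Enter D in the balance as material liberated or generated by treatment, since it has not been shown to represent excreted conjugates.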